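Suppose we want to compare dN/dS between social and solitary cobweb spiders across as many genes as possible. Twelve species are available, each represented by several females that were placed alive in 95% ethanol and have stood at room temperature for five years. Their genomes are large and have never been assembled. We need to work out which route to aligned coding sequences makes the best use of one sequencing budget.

RNA can persist for years in strong ethanol, probably because dehydration slows its breakdown. The rest follows from that.

First, copies of a transcript break at different positions, so their fragments overlap. An assembler can thus reconstruct a coding sequence even when no copy survives whole.

Second, useful sequence equals total sequence multiplied by the coding fraction. If a genome is 1% coding, about 99% of shotgun bases miss our target, and introns separate what remains. Mature messages have their exons already joined and need no baits. RNA is therefore the first choice.

Third, surviving RNA may be scarce. Hence we powder a whole blotted spider over liquid nitrogen, extract in 900 µl of TRIzol with 8 µl of glycogen as carrier, and amplify the cDNA before sequencing, assembly and ortholog assignment.

Finally, shared genes must be recovered in every species, so we sequence the best extracts. A few thousand shared orthologs is then a reasonable target. Because preservation is not guaranteed, we confirm this on a few specimens first, keeping vouchers and spares.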